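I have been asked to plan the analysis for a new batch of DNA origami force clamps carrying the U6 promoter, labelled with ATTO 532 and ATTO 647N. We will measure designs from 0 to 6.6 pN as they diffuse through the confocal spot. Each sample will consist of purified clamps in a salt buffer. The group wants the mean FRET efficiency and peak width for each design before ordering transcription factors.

How many components do I need? These clamps call for care once TATA-binding protein is added, alone or with its partners. Extra density then turns up around an efficiency of 0.4–0.5, although the free promoter duplex with the same protein has none. For that experiment I would want the duplex control before naming a middle population, and I might carry a nuisance Gaussian in the fit.

But my tubes will hold only clamps and buffer. Whatever produces that density, it takes protein and origami together. Without protein, the promoter gives a single low-FRET population over this force range. A middle Gaussian would have no population to describe, and forcing one in could steal the tail of the real peak and distort the width I am supposed to report.

So the ordinary analysis is right. I will select bursts, apply our usual corrections, build a histogram for each replicate and fit it with one Gaussian. The group will get a table of centres and widths for each force, with errors taken from the replicates.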